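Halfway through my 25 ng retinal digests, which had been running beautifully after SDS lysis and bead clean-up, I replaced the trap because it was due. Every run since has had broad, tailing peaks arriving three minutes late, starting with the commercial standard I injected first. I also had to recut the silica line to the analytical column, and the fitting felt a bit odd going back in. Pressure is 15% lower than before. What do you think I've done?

You've most likely left a small leak and a gap at the fitting you remade. A leak lowers pressure and column flow, delaying peaks, while the gap makes them tail. The standard being affected clears your sample prep.

1. Check that fitting first. With flow on and spray voltage off, look for a droplet, though nanolitre leaks can evaporate unseen. Either way, depressurise, recleave the silica and check under magnification that it is square. Clear any fragments from the port, fit a new ferrule or sleeve, and hold the line fully seated while tightening. If it still feels odd, replace the union, as its thread or seat may be damaged.
2. If pressure stays low, reseat both trap connections. Run the leak test, plugging successive junctions to isolate the fault.
3. If everything holds pressure but peaks remain poor, suspect the trap. Check its dimensions, packing and flow direction, then refit the old one or try another. An oversized trap can delay and broaden peaks.

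After each change, compare pressure at the same flow and solvent composition, then inject the standard. Hold the remaining retinal digests until retention and peak width match your earlier runs. Rerun the affected samples if any material remains, as their intensities won't be reliably comparable, and record the trap change as a batch factor.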